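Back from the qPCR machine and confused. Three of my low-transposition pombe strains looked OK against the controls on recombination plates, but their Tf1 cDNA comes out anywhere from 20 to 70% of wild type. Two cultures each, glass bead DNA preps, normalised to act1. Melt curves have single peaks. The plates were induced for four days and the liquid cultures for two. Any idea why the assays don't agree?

My best bet is that both assays are right, and the plates are saturating. Patches induced for four days can look nearly wild type despite a severalfold drop in cDNA, so your strains may have real, partial cDNA defects.

These are the explanations I'd consider, likeliest first:

1. The plates have too little range. Once a patch is nearly confluent, extra recombinants are invisible. Plate dilutions and calculate resistant colonies per viable cell.
2. The inductions aren't comparable. Plates accumulate events over four days, whereas qPCR is a snapshot at two. If you're using nmt1, it takes roughly 16 hours to come on after thiamine removal, and slow growers lag further. Wash well, match starting densities and sample on both days.
3. The qPCR is also counting other Tf1 DNA. Donor plasmid gives the same melt peak as cDNA, and act1 doesn't correct for plasmid copy number. Measure a backbone amplicon and include a protease frameshift or RT mutant to define background. Check that the primers don't match endogenous Tf2, too.
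4. The preps vary. One cycle is twofold, so two cultures can't establish that 70% differs from wild type, although 20% is more convincing. Use four independent transformants, keep bead beating identical and check that a tenfold dilution adds about 3.3 cycles.

Start by running the backbone qPCR and dilution check on the DNA you already have. If the Tf1 signal tracks the backbone, plasmid copy number probably explains the spread.

Then induce the three strains alongside wild type, both frameshift controls and a stable integrase active-site mutant, and take DNA and quantitative recombination platings from the same flasks on days two and four. Judge recombination against the active-site mutant, since Tf1 integrase promotes recombination even without catalysis and its frameshift sets the bar too low. If both measures are low, the patches hid a defect. If cDNA catches up, it was timing. If cDNA stays low with normal recombination, it may not be limiting for recombination. Should plasmid background swamp the qPCR, fall back on a Southern blot, which separates cDNA from donor by size.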